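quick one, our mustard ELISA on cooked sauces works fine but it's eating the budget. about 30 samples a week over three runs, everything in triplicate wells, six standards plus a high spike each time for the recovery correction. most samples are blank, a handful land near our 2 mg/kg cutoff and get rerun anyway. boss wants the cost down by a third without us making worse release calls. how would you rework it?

I'd move to duplicate wells throughout and combine the three runs into two. Assuming your six standards include the zero, you currently use about 153 wells a week before reruns: 90 for samples and 63 for standards and spikes. Duplicates alone bring that to 102, exactly a third less, and two runs bring it to 88. If release times require three runs, keep them and accept less headroom.

The third well buys little, because variation between portions and extractions usually exceeds variation between wells, and your close calls already get repeated. Make those repeats fresh extractions of two separate portions, which improves the decision more than extra wells of the same extract.

I'd also replace the high spike with mustard cooked into a representative blank sauce at 2 mg/kg, frozen in portions, since a spike added afterwards misses cooking losses. Recovery from heated food can be lower at trace levels, so a high-level correction could pass a failing sauce even when reruns agree. That may not apply to your sauces, so check once with batches cooked at 0, 1, 2, 4 and 10 mg/kg, and read results against those if recovery varies. Chart the 2 mg/kg sauce as your control and base any correction on averages over several runs for that sauce type, because a single spike adds its noise to every result. Run it alongside the old spike briefly before switching. Adding a duplicate blank sauce to each of two runs takes you to 92 wells, still a 40% saving.

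Before changing, reanalyse a few months of plates using only the first two wells, including for the standards, and check whether any release calls change. Set the retest band from your variation near the cutoff. About 1 to 3 mg/kg after correction is a reasonable start, provided your quantification limit reaches that low. Also repeat samples whose wells disagree appreciably.

If you need further savings, single wells for screening are an option after validation, though one failed well could release a positive. Avoid pooling sauces, which dilutes borderline positives, and keep a curve on every run. Plan runs in whole strips, because partly used strips can swallow the saving.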